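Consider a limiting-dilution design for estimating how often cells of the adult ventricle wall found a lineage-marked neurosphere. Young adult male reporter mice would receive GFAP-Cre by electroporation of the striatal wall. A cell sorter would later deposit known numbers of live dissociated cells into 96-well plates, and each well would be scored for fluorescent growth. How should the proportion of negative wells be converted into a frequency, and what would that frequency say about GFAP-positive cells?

Begin with what must happen for a well to contain a labeled sphere. A deposited cell must be able to form a sphere, and it must carry the recombined reporter.

Let s be the fraction of cells that form spheres, and q the fraction of those founders that are labeled. A well receiving n cells contains, on average, nsq labeled founders. With independent founders, the Poisson probability of no labeled sphere is

P = exp(−nsq), so sq = −ln(P)/n.

Fluorescence therefore measures the product sq. When q approaches zero, virtually every well is negative, however abundant the founders are.

Electroporation produces exactly that condition in this tissue. It mainly labels quiescent surface cells and essentially misses the sphere-forming lineage. Unlabeled spheres grow normally, so s is intact. Nestin or CAG promoters do not raise q, and a few labeled olfactory bulb neurons do not show that it is adequate. Counting any fluorescent growth adds another error, because electroporated cells form transient clusters of up to 5-10 cells.

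The design thus needs a route that labels founders, together with scoring that excludes clusters:

1. Generate hGFAP-CreERT2;Rosa26-stop-Tomato mice, which yield full-sized labeled spheres after induction.
2. Gavage twice with tamoxifen in 9:1 corn oil:ethanol, starting from the approved dose for the line.
3. Dissociate the wall seven days later, and sort the dilution series into medium containing 20 ng/ml EGF.
4. Feed weekly with EGF and 2% B27.
5. Call a well positive only for a full-sized red sphere, and passage at two weeks to expose transient colonies.

Under tamoxifen, q is above zero but has no established value, so it should not be set to one. Fit −ln(P) against n through the origin using the induced cultures, and report the slope as labeled founders per plated cell, drawn from GFAP-positive cells throughout the niche.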